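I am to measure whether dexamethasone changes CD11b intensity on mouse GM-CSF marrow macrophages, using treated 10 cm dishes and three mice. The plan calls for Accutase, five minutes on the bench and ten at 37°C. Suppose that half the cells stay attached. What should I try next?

More incubation is tempting, but my readout sits on the surface being digested. Treatments that take samples apart tend to remove delicate components along with their targets. A yeast protein visible in stress granules can vanish from the isolated granules, probably because it lets go during lysis.

Here CD11b is what I stand to lose. I would underestimate it, perhaps unequally between groups, and could invent or miss a drug effect.

So I should digest less. The warm step already lowers CD11b staining, probably through proteolysis, whereas ten minutes at room temperature leaves it comparable to an EDTA harvest. I will stop at ten minutes on the bench, collect into cold medium with 10% serum, gently scrape the many cells still attached, and pool both portions.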